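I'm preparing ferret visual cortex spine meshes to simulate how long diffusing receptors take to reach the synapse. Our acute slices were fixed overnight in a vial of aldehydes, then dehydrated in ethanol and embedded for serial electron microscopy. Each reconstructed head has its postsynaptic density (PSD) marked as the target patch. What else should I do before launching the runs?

Resize each head while holding its PSD area constant, starting with ×1.22 in diameter, which is ×1.81 in volume. Immersion fixation plus dehydration can shrink heads yet spare PSDs, leaving your receptors too little membrane to search. Inflating the entire mesh would make the target about 50% too large.

Those starting values are for mouse slices, and evidence across labs is mixed. Test them against high-pressure-frozen tissue from the same ferrets as your next fixed batch, fitting heads and PSDs independently. Then compare arrival times on the original and resized meshes.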